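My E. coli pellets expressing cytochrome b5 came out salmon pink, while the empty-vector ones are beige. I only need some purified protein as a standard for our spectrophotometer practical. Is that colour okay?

Yes, salmon pink is just what you want. It comes from heme bound to folded cytochrome b5, so go ahead and purify, following the red fractions.

The oxidised protein should have a Soret peak at about 413 nm, with an extinction coefficient of about 117 per mM per cm. Around 5 µM gives a convenient absorbance of 0.6. A few grains of fresh sodium dithionite shift the peak to about 423 nm and bring up a sharp band at 556 nm, which makes a nice class demonstration.

Some of the protein may lack heme, so assign your standard's concentration from the Soret peak rather than a Bradford. Freeze it in single-use aliquots so that every class gets the same material.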